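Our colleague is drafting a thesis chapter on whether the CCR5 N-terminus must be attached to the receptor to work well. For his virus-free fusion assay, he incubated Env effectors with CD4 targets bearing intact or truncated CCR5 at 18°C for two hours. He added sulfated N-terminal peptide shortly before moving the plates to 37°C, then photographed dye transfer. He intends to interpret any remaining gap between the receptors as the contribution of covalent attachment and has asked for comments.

The peptide was absent for nearly all of the preincubation. Intact CCR5 could use that time to engage Env, whereas the truncated receptor apparently needs bound peptide before its own hours-long engagement can begin. It also engages poorly at 18°C. His schedule could thus understate rescue severalfold and make attachment look indispensable.

Before writing, he should repeat the assay with 200 μM peptide from the first cell contact. The truncated-receptor plates should spend two hours at their highest nonfusing temperature, near 27°C, while the intact plates stay near 18°C. Both then get two hours at 37°C with nothing washed out. Saturating gp41 inhibitor, added to controls just before warming, will reveal any fusion during the hold.

With F as the fused fraction of targets contacting effectors, percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

Evidence for this schedule is narrow, so he should retain late-addition wells, match receptor densities, and extend the hold to a plateau. Strong rescue would show that attachment is dispensable under favorable conditions, though it could still matter at body temperature.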